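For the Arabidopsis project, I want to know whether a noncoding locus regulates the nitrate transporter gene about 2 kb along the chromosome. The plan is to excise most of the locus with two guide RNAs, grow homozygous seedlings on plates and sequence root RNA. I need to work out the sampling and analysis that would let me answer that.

Reads get assigned to a gene whether or not their transcript started at its promoter. That matters because an excision can lengthen nearby transcripts. It happens in mouse embryos with a Hotair deletion, where an extension reaches even a divergently oriented gene. In my plants it's a risk to check, and a fold change for the transporter won't reveal it. The main job is to examine the entire stretch of chromosome.

1. I'll derive mutant and wild-type lines from siblings in the same accession, grow them on shared plates, and harvest equal root regions at the same stage and time of day.

2. I'll order stranded libraries with plant rRNA depletion. Selecting polyA RNA might discard the very molecules I'm looking for.

3. If the transporter changes, I'll draw separate plus- and minus-strand tracks of unique reads for each genotype, spanning the genes on both sides.

4. From the wild-type tracks, I'll map where RNAs begin and end, without relying on the annotation. My suspects are those with a start outside the excised piece and an end within it. I'll follow each in the mutant to see whether it fades before the transporter.

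5. I'll compare normalized, strand-specific counts in sequence common to both lines, concentrating on the gaps between the cut sites and the flanking genes.

6. I'll assemble mutant reads de novo, then use long reads to establish whether any apparent extension really spans the junction and enters the transporter.

With good sensitivity and no extension, I'll put readthrough low on my list. With a mutant-only RNA entering the gene, I'll have a possible explanation, and I'll start testing it by inserting a terminator to see whether both that RNA and the expression change go away. While those plants grow, I'll describe the change as a property of this excision allele and make no claim about the intact locus.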